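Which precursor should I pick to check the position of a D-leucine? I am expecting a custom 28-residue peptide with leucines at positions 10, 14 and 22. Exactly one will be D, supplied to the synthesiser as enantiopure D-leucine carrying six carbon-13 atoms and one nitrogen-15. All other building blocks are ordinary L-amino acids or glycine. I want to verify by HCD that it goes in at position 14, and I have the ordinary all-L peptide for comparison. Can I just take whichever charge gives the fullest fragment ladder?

Yes, take the fullest ladder. Your D-leucine carries an isotope label, so its position is written into the fragment masses.

Choosing by coverage goes wrong when a D-residue weighs the same as its L counterpart and has to be found from intensity changes. In liraglutide, for example, the 4+ precursor reveals central sites while the 3+ gives complete fragments without revealing them. In that kind of work you choose the charge with a known central epimer. Here, any fragment containing your residue is about 7.017 Da heavier, whichever precursor it came from.

Start by checking that the intact peptide is heavier than the ordinary one by that amount. This tells you that one labelled leucine is present.

Next, pick the charge with the best coverage and adjust the collision energy for a clear ladder, particularly around the three leucines. Centre the isolation window on the labelled precursor.

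Calculate b and y masses for each of the three possible placements, and match the observed ions within 10 ppm. Keep track of fragment charge, because the shift in m/z is 7.017 divided by that charge, or about 3.509 for a doubly charged ion.

Then find where the shift begins. For position 14, b13 should be unshifted and b14 shifted. From the other end, y14 should be unshifted and y15 shifted. A label at position 10 would instead first appear in b10 and y19, and one at position 22 in b22 and y7. Your all-L spectrum is a handy guide to the unshifted peaks.

If a bracketing ion is missing, see whether the remaining ions still exclude the other two leucines, and try another energy or charge if they do not. The spectrum locates the label, while the D configuration comes from the building block you supplied.

You need no epimer screen or intensity statistics. Choose by coverage, and accept position 14 if the shifts begin where predicted.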